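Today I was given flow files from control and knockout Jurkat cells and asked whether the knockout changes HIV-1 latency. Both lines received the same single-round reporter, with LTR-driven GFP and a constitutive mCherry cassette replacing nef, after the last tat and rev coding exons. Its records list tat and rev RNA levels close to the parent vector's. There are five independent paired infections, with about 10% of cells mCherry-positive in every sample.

Ordinarily I would compare the share of marked cells lacking GFP, which can mislead if the vector itself causes the silence. That can happen when the constitutive cassette lies between the tat/rev coding exons and lowers Tat and Rev production. Reports on this are mixed, so the sensible check is to look at the map and compare RNA levels with the parent.

Here the cassette is already past both second exons, and the recorded RNA levels show no shortage. I have no reason to move it. Unequal infection could also mislead me, since heavier inocula leave a smaller latent fraction, but every sample sits near 10%.

The standard analysis is therefore right. I will gate live single cells, set thresholds from uninfected and single-color controls, and divide the mCherry-positive, GFP-negative count by the total mCherry-positive count. For each of the five pairs I will subtract control from knockout, then report the mean difference with its paired 95% confidence interval. The conclusion will apply to this Nef-deficient reporter in Jurkat cells on the day sampled.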